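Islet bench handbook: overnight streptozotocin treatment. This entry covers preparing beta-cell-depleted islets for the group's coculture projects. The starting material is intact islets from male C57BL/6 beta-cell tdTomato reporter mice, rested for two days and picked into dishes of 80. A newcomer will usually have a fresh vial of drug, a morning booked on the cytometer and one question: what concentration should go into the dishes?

1. Compare vehicle, 0.5, 1.0 and 1.5 mM for 16 hours. GLUT2 uptake does not ensure selectivity: expect beta-specific loss around 1 mM, but almost no survivors of any type at 1.5 mM. These figures come from one laboratory.
2. Disperse the islets, add back their medium and stain for viability, because dead cells detach.
3. Count living beta and non-beta cells as percentages of all cells, dead included, because dying cells lose tdTomato.
4. Divide each percentage by its vehicle value. Accept a dose where only the beta ratio falls. If both fall, use less.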